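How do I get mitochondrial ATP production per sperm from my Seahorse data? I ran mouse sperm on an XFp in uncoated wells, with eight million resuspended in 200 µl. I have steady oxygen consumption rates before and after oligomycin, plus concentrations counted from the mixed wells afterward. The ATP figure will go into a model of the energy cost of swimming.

First work out how many sperm produced the signal. The XFp measures a temporary 2 µl chamber, which holds about 80,000 of your eight million swimmers. Dividing by the entire well would make your ATP estimate about 100 times too low.

Calculate ATP-linked oxygen use per sperm as (rate before oligomycin − rate after) / (post-run sperm per µl × 2 µl). Multiply by two oxygen atoms per molecule and by your assumed ATP yield per oxygen atom.

Your density is workable because mixing replenishes oxygen, but confirm that the raw trace rebounds. Check for settling too, since it would inflate the estimate.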